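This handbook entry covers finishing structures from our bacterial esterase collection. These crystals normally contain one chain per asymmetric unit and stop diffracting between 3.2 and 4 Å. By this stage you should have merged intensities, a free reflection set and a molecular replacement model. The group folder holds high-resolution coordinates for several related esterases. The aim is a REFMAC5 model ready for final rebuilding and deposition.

1. Set MAKE HYDROGEN NO. Although riding hydrogens introduce no extra parameters, they generally worsen R free here by around half a percentage point. This may depend on the version and says nothing about clashscore, so justify exceptions with paired runs.
2. Leave X-ray weighting automatic, because hand-picked small weights usually lose.
3. Prepare ProSMART restraints from homologues with at least 75% identity and coverage, so that their geometry is relevant.
4. Run 40 cycles without jelly-body, setting EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. This draws the model towards the references.
5. Continue in a separate 20-cycle job, swapping the external restraints for jelly-body at sigma 0.01. This lets genuine differences emerge.
6. Repeat with the closest, most different and all homologues, since no selection always wins.
7. Balance fit and geometry by minimising Q = R free + c × (best MolProbity percentile − run percentile). Take c as the R free range divided by the percentile range, or zero for identical percentiles.
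8. Inspect difference maps and Ramachandran statistics, because local errors still need rebuilding.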